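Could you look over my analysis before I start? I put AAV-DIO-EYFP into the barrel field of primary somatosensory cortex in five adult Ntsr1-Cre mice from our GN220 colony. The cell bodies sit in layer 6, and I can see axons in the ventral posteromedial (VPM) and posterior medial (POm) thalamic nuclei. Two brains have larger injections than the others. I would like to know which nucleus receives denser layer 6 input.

A quick average of raw brightness would give your two large injections too much weight and confuse bright axons with numerous ones. Measure length, and compare within animals.

Your reading of the cell type is sound. I would question it for a medial prefrontal injection, because labs get conflicting patterns there, including layer 5a cells that innervate accumbens, and each lab needs to check its own mice. You injected primary somatosensory cortex, where GN220 labels layer 6 corticothalamic neurons, just as your sections show. The standard plan applies.

First, verify that each injection stayed within the barrel field. Stain with an anti-GFP antibody, which recognizes EYFP, to bring out the finest branches.

Next, outline VPM and POm at matched levels and sample several confocal stacks in each. Trace the axons and divide their summed length by the volume sampled.

Finally, calculate VPM density divided by POm density for each mouse, and plot all five ratios. Values consistently above one indicate denser layer 6 innervation of VPM.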